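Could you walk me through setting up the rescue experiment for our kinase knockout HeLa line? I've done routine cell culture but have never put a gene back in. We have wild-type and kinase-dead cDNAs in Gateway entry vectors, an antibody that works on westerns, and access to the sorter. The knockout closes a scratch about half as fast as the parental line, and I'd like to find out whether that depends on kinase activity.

I'd make stable lentiviral pools expressing wild type, kinase-dead or an empty control, then sort them to near endogenous expression. Pools average out clonal differences, while transient transfection is too patchy for scratch assays. If you lack lentiviral approval, piggyBac works well with ordinary transfection.

Sequence both entry clones and check for stop codons. If the knockout still expresses Cas9 and its guide, silently mutate the PAM or seed region in both cDNAs. Use LR reactions to move them into a destination vector with a modest promoter, such as PGK, and IRES-GFP, so fluorescence tracks the untagged kinase. Grow the plasmids in Stbl3 and get a matching GFP-only control.

Transfect a 10 cm dish of 293T cells with about 10 µg vector, 7.5 µg psPAX2 and 2.5 µg pMD2.G. Collect medium at 48 and 72 hours, filter at 0.45 µm, and infect the knockout with several dilutions plus 8 µg/mL polybrene. Keep wells that are 20 to 30% green, which mostly gives single integrations. Give parental cells the control virus too. After a week, sort low and medium GFP fractions, expand them, and blot beside parental lysate. Choose matched pools and freeze some early. Allow about six weeks overall.

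Scratch all four lines at equal confluence in 0.5 to 1% serum to limit proliferation. Image the same positions at 0, 12, 24 and 48 hours, with triplicate wells on three separate days. Count cells in parallel, since slower growth can masquerade as slower migration.

If wild type rescues and equally expressed kinase-dead doesn't, closure depends on activity. Rescue by both suggests a scaffolding role, provided the mutant is truly inactive. If neither rescues, check the isoform and test an independent knockout clone. If expression fades or proves toxic, switch to a doxycycline-inducible vector.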